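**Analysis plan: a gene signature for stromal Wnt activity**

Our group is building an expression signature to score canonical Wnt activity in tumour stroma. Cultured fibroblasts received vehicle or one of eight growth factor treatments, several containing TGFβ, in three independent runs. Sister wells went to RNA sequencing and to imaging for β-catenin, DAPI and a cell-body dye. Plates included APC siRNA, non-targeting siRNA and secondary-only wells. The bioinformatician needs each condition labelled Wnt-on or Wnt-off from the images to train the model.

**Rationale.** The signature will learn whatever our labels represent. TGFβ can enlarge the whole β-catenin pool, nuclear and dephosphorylated fractions included, without engaging canonical transcription. Labelling by nuclear brightness could therefore produce a TGFβ signature bearing Wnt's name. We will label by nuclear enrichment instead.

**Measurement.** We will segment nuclei from DAPI and cell outlines from the dye, treating the area between them as cytoplasm. Secondary-only wells will supply a background for each compartment, since uncorrected dim cells drift towards a ratio of one. Each cell then receives this score:

ratio = (nuclear mean − nuclear background)/(cytoplasmic mean − cytoplasmic background)

We will take the median for each condition in each run, compare it with that run's vehicle, and tabulate both compartment intensities next to it. Where treatment alters spreading, a perinuclear ring must give the same answer.

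**Calibration.** APC siRNA must raise the ratio above non-targeting siRNA before we assign any labels. This also shows what size of shift to expect, because real signalling adds cytoplasmic protein too and no universal threshold exists.

**Labels.** A condition is provisionally Wnt-on when nuclear intensity and the ratio rise together. One that brightens both compartments with a steady or slightly lower ratio, as TGFβ may, shows accumulation without nuclear enrichment. It is provisionally Wnt-off, as are conditions resembling vehicle.

**Verification.** Reports from different labs conflict, and TGFβ may activate the pathway in some cells. The ratio's sensitivity to weak, short-lived or ligand-driven activation is also unestablished. We will therefore test the labels with a TOP/FOP reporter in matched serum, which keeps the check independent of the sequencing data. Increases in LEF1, TCF7 or collagen I will not count, as TGFβ can induce these without activation. Conditions where imaging and reporter disagree will be withheld from training, and the labels will make no claim about noncanonical signalling.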